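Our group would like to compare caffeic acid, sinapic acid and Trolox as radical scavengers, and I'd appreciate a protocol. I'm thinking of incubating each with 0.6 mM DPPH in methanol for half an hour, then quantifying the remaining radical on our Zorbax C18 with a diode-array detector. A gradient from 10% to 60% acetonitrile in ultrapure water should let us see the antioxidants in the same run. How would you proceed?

A water-rich, unbuffered gradient on C18 converts injected DPPH to its reduced form, DPPH-H, with no antioxidant added. The amount varies, but even 1 mM can lose its whole peak. A small peak at your 0.6 mM would therefore not demonstrate scavenging, so settle the DPPH concentration before comparing compounds.

First, keep your eluents free of acetic acid, even if you are tempted to sharpen the phenolic acid peaks. It degrades the radical even at 2.5 mM.

Second, do the test that decides the rest. Inject fresh 0.6 mM DPPH by itself under your gradient and under isocratic 60% acetonitrile, using the same flow and injection volume. Integrate the radical at 517 nm and DPPH-H at 330 nm, and divide the first area by the second.

Third, compare the runs. If radical areas and ratios are alike, keep 0.6 mM and go straight to your samples. If the gradient gives less radical and more DPPH-H, it is converting your reagent. If radical falls with no rise in DPPH-H, look into other reaction products, poor solubility or adsorption.

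Fourth, if you see conversion, inject a DPPH-only series from 0.5 to 2.5 mM under the gradient and plot the ratio against concentration. Find where it levels off, and confirm that detector saturation isn't responsible. Expect roughly 2 mM with 20 µL methanolic injections on Eclipse XDB-C18, though another packing or volume may differ.

Fifth, try a concentration on that plateau, such as 2.5 mM if it starts at 2 mM. This means the final concentration in the reaction mixture, so allow for dilution by the sample. Repeat the gradient and isocratic comparison there. You could also start with more acetonitrile if your compounds remain resolved.

Finally, incubate the three antioxidants alongside a DPPH-only control at the chosen concentration. Run everything on the same gradient, calculate percent inhibition as 100 × (1 − sample radical area/control radical area), and compare the compounds at equal molar doses.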